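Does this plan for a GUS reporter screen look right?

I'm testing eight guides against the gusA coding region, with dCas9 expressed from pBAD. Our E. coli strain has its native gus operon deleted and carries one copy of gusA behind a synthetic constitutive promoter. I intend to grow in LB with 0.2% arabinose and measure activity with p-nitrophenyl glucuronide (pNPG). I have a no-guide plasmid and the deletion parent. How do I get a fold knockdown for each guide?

**Best answer:** Your plan is fine, including the 0.2% arabinose.

The pairing of pBAD and gusA causes trouble when gusA has its native regulation. Arabinose then keeps activity low, probably through catabolite repression, so that even bad guides seem to work. In that setting you would begin with no arabinose, since promoter leak can provide plenty of dCas9. Your gusA is behind a constitutive promoter, which removes the regulation responsible, so use ordinary induction.

1. Start overnights of your eight guide strains, the no-guide reporter strain and the deletion parent, each with its proper antibiotics. Use several colonies per strain so you can judge variation.
2. Dilute 1:50 into fresh medium with 0.2% arabinose, controls included, and shake for about three hours at 37°C. You need no glucuronide during growth because your reporter is already on.
3. Pellet the cells, resuspend them in assay buffer (20 mM HEPES, 150 mM NaCl, pH 7.5), and note the OD600.
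4. Vortex with SDS and chloroform, then let the chloroform settle. This lets substrate reach the enzyme without a transporter.
5. Put 80 µL of 1.25 mM pNPG in assay buffer into each well and start the reaction with 20 µL of treated cells. Take readings at 405–410 nm once a minute at 37°C. If a sample saturates quickly, dilute it and account for the dilution.
6. Fit the straight part of each trace. Activity is 1000 × slope per minute / (cell volume in mL × OD600), and your volume is 0.02 mL.
7. Calculate fold knockdown as no-guide activity divided by activity with the guide.

The deletion parent marks your detection floor. For any guide indistinguishable from it, report the knockdown as a lower bound.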